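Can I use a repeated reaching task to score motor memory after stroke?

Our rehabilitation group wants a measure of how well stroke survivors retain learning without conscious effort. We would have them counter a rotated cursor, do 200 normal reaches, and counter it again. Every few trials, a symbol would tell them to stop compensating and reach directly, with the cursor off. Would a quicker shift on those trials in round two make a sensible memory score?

What stands out is that patients must keep switching between compensating and reaching directly. In healthy adults, probes collected that way can shift sooner on the second round while the aftereffect gets smaller. That rests on borderline findings picked out afterwards, but assume the risk carries over to stroke and don't use the shift as a memory score. One possible cause is failing to let go of the aim, in which case poor switching would earn a good score.

Use clamped feedback. Send the cursor 15° off target regardless of hand direction, and ask patients to ignore it and reach straight throughout. Finish each round with 10 cursor-off cycles, one reach per target per cycle. Compare clamp cycles 3–7 and the first cursor-off cycle across rounds.

Your 200 normal reaches matter too, since that kind of feedback suppresses later adaptation in healthy adults. A drop therefore needn't mean poor memory. Give comparable patients the same normal practice followed by just one clamp round, and report second-round recalibration relative to theirs.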